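An E. coli cell needs only a few hundred molecules of biotin. A badly crippled biotin-synthesis enzyme can therefore support growth when overproduced, making the catalytic residue that it lacks seem unnecessary. Lowering its expression reveals the defect.

In deuterium magnetic resonance imaging, signals are so weak that room lighting can interfere even when switched off, probably because its electronics remain powered. The trustworthy reference for a quiet room is the circuit disconnected at its breaker.

In both cases, something nominally inactive retains a little activity, which abundance or sensitivity makes important.

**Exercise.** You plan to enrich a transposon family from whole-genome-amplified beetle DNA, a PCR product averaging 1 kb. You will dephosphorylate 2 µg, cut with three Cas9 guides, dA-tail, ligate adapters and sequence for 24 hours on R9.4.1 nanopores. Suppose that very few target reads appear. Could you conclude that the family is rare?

**Solution.** The treated ends correspond to the mutant enzyme and the dark lamps: they have lost their phosphates but keep their 3′ hydroxyls. They are also plentiful, at about 6 pmol against 0.2 pmol for an equal mass of 30 kb DNA.

In amplified cDNA, such ends probably ligate to one adapter strand, and over half the available pores show adapter despite dephosphorylation. Similarly short beetle DNA should be suspected of the same, so few reads need not mean few copies. Unlike lowering enzyme expression, lowering input is no cure, since it sacrifices target too.

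Check the first 30 minutes of pore states. If adapter predominates, repeat the preparation, beginning with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C. Inactivate, purify, dephosphorylate and cut. Digest the bound Cas9 with thermolabile protease, which improves cDNA yields about fourfold, and inactivate it before tailing. Confirm that adapter occupancy has nearly vanished before interpreting the count.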